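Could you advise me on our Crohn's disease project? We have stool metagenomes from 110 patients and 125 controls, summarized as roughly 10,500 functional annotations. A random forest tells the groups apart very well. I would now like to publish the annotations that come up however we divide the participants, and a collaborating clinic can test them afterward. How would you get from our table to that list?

Your most consequential choice is the ranking score. Use Gini importance averaged over 20 forests. SHAP is appealing, but its selections tend to vary more, and when you demand agreement across every split, you may end up with nothing despite an equally good AUC. Other groups have had mixed experiences, so run both on the same partitions and count how often each annotation is chosen.

Create ten train/test partitions. Inside each training set, grow the 20 forests with different seeds and validation holdouts, then average `feature_importances_`. Plot the averages from high to low, connect the endpoints, and keep everything ahead of the point farthest beneath that line. Repeat on the survivors for at most five rounds, saving median AUC and the annotations chosen ten times, eight or more times, and at least once.

Your strong separation calls for care, since a handful of annotations can sustain accuracy while useful ones get pruned. Begin at the highest-AUC round and look backward if its list is tiny. Make sure test AUC holds up against the full model, then let the clinic's samples test the findings.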